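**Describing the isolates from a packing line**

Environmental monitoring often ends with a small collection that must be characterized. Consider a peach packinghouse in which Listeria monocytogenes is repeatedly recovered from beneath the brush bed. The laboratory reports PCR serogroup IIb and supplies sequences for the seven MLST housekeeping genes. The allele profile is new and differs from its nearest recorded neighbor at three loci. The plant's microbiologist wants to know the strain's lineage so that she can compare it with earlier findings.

Most people would first consult a conversion table, which pairs IIb with lineage I. Such tables leave out the lineage III strains that carry ORF2819 and give an identical band pattern. Because lineage III can be plentiful in fruit packing facilities, a new sequence type from one is a reason to look further.

The allele profile is examined first. A match at six loci to a member of an established clonal complex normally gives the lineage. A profile two or more loci from all known types, like this one, requires phylogenetic placement and is reported as unconfirmed until then.

To place it, build a neighbor-joining tree containing representatives of all four lineages. Core-genome MLST distances are preferred, but an alignment of the seven concatenated genes is a standard substitute. The strain belongs to the lineage within which it clearly falls. Weak support or conflicting loci make genome sequencing necessary.

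Most IIb strains are indeed lineage I. Should this one group with lineage III, report that lineage and note the PCR pattern separately, with no serotype implied.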